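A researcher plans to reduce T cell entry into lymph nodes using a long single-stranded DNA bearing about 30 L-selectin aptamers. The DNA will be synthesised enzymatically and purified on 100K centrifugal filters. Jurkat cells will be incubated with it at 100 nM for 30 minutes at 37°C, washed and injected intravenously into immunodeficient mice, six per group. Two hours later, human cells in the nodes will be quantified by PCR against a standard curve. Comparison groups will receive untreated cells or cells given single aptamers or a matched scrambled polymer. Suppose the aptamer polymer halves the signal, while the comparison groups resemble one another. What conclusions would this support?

Dead or damaged cells home poorly, so I first ask whether the polymer could simply be toxic. It would have to disable about half the cells after a 30-minute exposure, which is a lot to expect from naked DNA without a transfection agent. More tellingly, the scrambled polymer brings the same length, charge and synthesis residues, yet behaves like no treatment. Any toxicity would therefore have to depend on the sequence. Clustering L-selectin can send signals, but rapid killing on that scale is unlikely, and a viability stain on the injected suspension would readily confirm this.

Next I consider how binding reduces entry. The polymer could cover L-selectin, or cross-link it and promote shedding at 37°C. Either would impair rolling on lymph node venules, so this affects the description of the mechanism without undermining the reduction. Bridging cells into clumps that lodge in the lungs is also conceivable, but it would have to remove about half the inoculum. Excess polymer favours coating individual cells, and substantial clumping should be obvious when they are counted.

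Finally, I consider whether the PCR reflects cell number. Two hours leaves little time for differences in proliferation, and the polymer remaining after washing should be far too scarce to inhibit the reaction. Cells in nodal blood would add a background that tends to shrink the apparent effect.

I would conclude that pretreatment with the aptamer polymer roughly halves early Jurkat cell accumulation in lymph nodes, in a sequence-dependent way consistent with interference with L-selectin. Single aptamers were ineffective at the dose tested, which supports a benefit from multivalency, most directly if they were matched for aptamer units at about 3 µM. The result does not yet establish how long the effect lasts, or whether it holds for primary T cells or systemic dosing.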